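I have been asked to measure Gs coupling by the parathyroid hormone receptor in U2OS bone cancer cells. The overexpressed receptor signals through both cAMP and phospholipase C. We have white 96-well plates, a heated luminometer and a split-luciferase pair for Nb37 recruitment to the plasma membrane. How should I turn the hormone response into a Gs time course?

Everything would hang on one sensor meaning the same thing in a new setting. Labels are validated against whatever happens to be around, and a different setting can offer them something else to report. I remember that a fluorescent fatty acid chiefly marks gut granules in ordinary late worm larvae, yet mostly marks lipid droplets in newly dormant daf-2 larvae. A mutant without gut granules helps to tell which is being seen.

I can likewise remove the rival and see what is left. Phospholipase C signalling points to Gq/11, which could swell my trace and make Gs seem stronger than it is. For this receptor and cell line that is only a suspicion, and a cAMP rise wouldn't resolve it.

What is established is that Nb37 picks up a Gq/11-dependent signal from VIPR1 and A2B receptors in HEK293 cells. So I will divide my cells between 1 µM YM-254890, which blocks Gq/11, and 0.1% DMSO, wait 30 minutes at 37°C, and record with the treatments still present. Each gets hormone and vehicle wells. If the corrected traces match, I can drop the inhibitor. If it lowers the response, the remainder is my Gs estimate.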